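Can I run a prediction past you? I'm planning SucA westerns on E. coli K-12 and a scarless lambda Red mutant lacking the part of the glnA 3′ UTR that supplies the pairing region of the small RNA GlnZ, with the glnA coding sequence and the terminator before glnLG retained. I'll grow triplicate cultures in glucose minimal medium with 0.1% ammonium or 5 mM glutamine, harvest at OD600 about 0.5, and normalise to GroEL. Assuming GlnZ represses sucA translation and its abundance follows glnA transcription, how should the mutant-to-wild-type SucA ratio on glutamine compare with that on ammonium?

GlnZ is processed from the glnA transcript, so its supply follows nitrogen status. With 0.1% ammonium, nitrogen is plentiful and glnA transcription is fairly low. Glutamine as the sole nitrogen source is, despite its name, sensed as nitrogen limitation, so phosphorylated NtrC drives glnA strongly. The wild type should then make more GlnZ and repress sucA harder, while the mutant lacks that repression in both media.

Could the deletion act through glutamine synthetase or NtrB and NtrC instead? It would have to change their levels substantially, and you've kept the coding sequence, the promoters and the terminator that governs readthrough into glnLG, with no cassette left behind. A modest change in mRNA stability is possible, but feedback on glnA transcription and enzyme activity should buffer it. I wouldn't expect it to overturn the comparison.

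So the mutant-to-wild-type SucA ratio should be higher on glutamine: above one there, and closer to one on ammonium, where basal GlnZ may still repress a little. Your blots will tell you how large the gap is.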